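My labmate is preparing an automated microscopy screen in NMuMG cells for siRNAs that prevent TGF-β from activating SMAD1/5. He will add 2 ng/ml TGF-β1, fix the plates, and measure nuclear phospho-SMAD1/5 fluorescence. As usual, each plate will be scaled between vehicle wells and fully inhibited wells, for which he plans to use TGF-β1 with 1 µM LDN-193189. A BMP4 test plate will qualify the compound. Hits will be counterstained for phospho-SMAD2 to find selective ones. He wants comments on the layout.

The wells meant to define complete inhibition will still contain induced signal. NMuMG cells given 1 µM LDN-193189 lose their SMAD1/5 phosphorylation response to BMP4, but keep part of their response to TGF-β. Using a microscope does not alter that biology. The BMP4 plate would qualify the compound for a stimulus the screen never uses, and the bottom of his scale would sit too high. An siRNA with a partial effect could then be scored as a complete block.

I would amend the layout as follows.

1. Change the reference wells to TGF-β1 with 1 µM LDN-193189 and 0.125 µM SB-431542. This is the essential correction. In NMuMG cells at 2 ng/ml TGF-β1, adding this small dose of TGFBR1 inhibitor takes induced phospho-SMAD1/5 below detection and leaves the SMAD2 arm largely working, which is just the profile he wants in a hit.

2. Add wells with both inhibitors and no ligand. They show the background staining against which the reference wells should be judged.

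3. Fix about one hour after stimulation, and stagger the plates to keep that interval constant. The signal peaks at that point and afterward drops to baseline by itself, so a delayed plate can look inhibited throughout.

4. On a pilot plate, stain matching wells for phospho-SMAD2, and confirm the imaging with a western blot of both phosphoproteins. The reference treatment should retain most of the SMAD2 response.

5. Reserve 10 µM SB-431542 for separate wells illustrating a nonselective hit. That concentration shuts both arms, so it cannot stand in for the low dose.

6. If space allows, keep a few wells of TGF-β1 with LDN-193189 alone, marked as a partial inhibition control and excluded from the scaling.

With those edits, he should scale every plate between TGF-β1 with vehicle and TGF-β1 with the two inhibitors, and start the screen.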